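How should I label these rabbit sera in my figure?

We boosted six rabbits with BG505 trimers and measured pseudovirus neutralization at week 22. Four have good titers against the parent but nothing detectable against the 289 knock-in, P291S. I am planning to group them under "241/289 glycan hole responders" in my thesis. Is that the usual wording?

P291S blocks neighboring C3/V4 antibodies too, so write "P291S-sensitive, epitope unresolved" for now. Run S241N, P291S and T465N separately alongside mutants at 339, 392 and 357–360, looking for ID50s below half the parent's. S241N loss with the C3/V4 mutants spared supports the hole, once footprinting excludes fusion-peptide antibodies. Loss at 357–360 indicates the C3 region. Accompanying 339/392 dependence, with S241N tolerated, points to guinea pig-type C3/V4. Accompanying T465N loss, with both other knock-ins tolerated, suggests C3/465, although T465N is not proven to distinguish them.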